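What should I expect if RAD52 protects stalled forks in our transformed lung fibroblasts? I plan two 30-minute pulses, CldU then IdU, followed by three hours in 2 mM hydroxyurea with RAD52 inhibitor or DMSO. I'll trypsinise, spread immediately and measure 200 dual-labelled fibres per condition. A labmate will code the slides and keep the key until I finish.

Biased fibre selection is the usual objection, and your coded slides deal with it. But consider that your stain asks only whether any labelled material remains at each position. A test like that gives the same answer for a whole structure and one stripped of half its thickness.

A reversed fork pairs two labelled strands, and RAD52 inhibition seems to let MRE11 resect one while the other persists, probably as an uncut flap. So even if you are right, expect similar lengths in both samples, which would wrongly suggest that RAD52 is dispensable.

A protection assay needs S1 nuclease here, just as a gap assay does, to remove the surviving single strand. Permeabilise cells on the dish, wash, and incubate with 20 U/mL S1 or buffer alone for 30 minutes at 37°C, then scrape and spread. Run both treatments with and without 50 µM mirin. The evidence is too thin to promise a size, but look for shortening relative to DMSO that appears only after digestion and that mirin prevents.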